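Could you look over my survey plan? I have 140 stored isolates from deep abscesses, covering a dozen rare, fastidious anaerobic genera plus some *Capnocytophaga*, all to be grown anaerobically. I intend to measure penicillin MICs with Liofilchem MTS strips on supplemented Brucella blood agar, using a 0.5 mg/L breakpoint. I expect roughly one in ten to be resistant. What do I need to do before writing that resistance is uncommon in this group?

The usual approach is to count the strip-resistant isolates and perhaps confirm them, but that never examines the ones wrongly called susceptible. In a mix like yours, strips miss about half of the penicillin resistance that agar dilution finds. A confidence interval does not cover that bias.

Put your effort into retesting every strip-susceptible isolate by agar dilution. Make doubling penicillin dilutions spanning 0.5 mg/L in Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. Spot about 100,000 colony-forming units per isolate, and include reference strains and drug-free plates. Read after 48 hours anaerobically at 35 °C, extending to 96 hours if the drug-free controls grow poorly. Use the same breakpoint as for the strips.

Add the newly detected resistant isolates to those already found and divide by 140. Do not just double the strip figure, because the gap varies by genus and may differ between laboratories. Call your first figure a probable underestimate, and base the paper's conclusion on the retested rate, naming the methods.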